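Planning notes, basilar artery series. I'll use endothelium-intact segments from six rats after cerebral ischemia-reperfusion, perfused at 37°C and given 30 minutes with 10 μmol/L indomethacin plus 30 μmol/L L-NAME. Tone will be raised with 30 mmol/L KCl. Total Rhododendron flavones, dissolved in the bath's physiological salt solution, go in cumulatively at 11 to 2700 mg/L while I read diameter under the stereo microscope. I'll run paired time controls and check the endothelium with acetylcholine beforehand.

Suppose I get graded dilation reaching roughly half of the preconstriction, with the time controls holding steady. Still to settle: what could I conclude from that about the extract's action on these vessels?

I first wonder whether the vehicle could be relaxing the artery. It is simply the bath solution, so there is no organic solvent to blame. Additions would have to dilute the KCl substantially to halve the tone, which matching their composition prevents. Steady time controls also exclude spontaneous fading.

Next I consider the top dose. At 2700 mg/L, I have roughly 5 to 9 mmol/L of flavones, adding only a few percent to osmolarity. That is unlikely to explain a graded response of this size, although I'd check pH and avoid claiming a selective target at such concentrations.

Could I be overreading the mechanism? Indomethacin and L-NAME suppress prostanoid and nitric oxide production, though the latter block may be incomplete. What remains needn't be endothelial hyperpolarization, particularly since 30 mmol/L KCl blunts potassium-channel-mediated relaxation. Direct smooth muscle action, such as reduced calcium entry, fits too.

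I could conclude that the extract itself produces concentration-dependent, partial dilation of post-ischemic basilar arteries, and that this dilation persists under cyclooxygenase and nitric oxide synthase inhibition. That supports a component largely independent of those pathways. To assign it to the endothelium or to hyperpolarization, I'd need denuded segments, potassium channel blockers or membrane potential recordings.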